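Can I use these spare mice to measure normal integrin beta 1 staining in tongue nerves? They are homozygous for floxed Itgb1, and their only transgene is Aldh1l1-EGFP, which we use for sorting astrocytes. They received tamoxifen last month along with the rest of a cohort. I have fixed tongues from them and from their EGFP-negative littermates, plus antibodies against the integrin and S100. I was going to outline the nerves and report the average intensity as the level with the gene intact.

The usual approach is to treat tongue nerves from an astrocyte line as genetically intact, and its flaw appears when that line is Aldh1l1-CreERT2. Aldh1l1 can be expressed in tongue Schwann cells, so inducing that driver can lower a floxed protein in the nerves. Your mice, however, carry only Aldh1l1-EGFP. They have no recombinase for tamoxifen to activate, and the floxed gene stays intact. Go ahead as you planned.

1. Match each sample to its genotyping record, as you would for any experiment, and cut sections of equal thickness from comparable levels of the tongue.

2. Stain all sections together for integrin beta 1 and S100. Choose red and far-red fluorophores so that EGFP does not contribute to either measurement. Include sections without primary antibody to assess autofluorescence and nonspecific secondary binding.

3. Set the exposure so that the brightest sample does not saturate, and keep the settings constant. Sample fields by a fixed rule to avoid favoring attractive bundles.

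4. Draw the glial area of each nerve from the S100 image. Keep neighboring muscle and blood vessels outside the outline, because they also contain this integrin.

5. Measure mean integrin intensity inside each outline. Subtract the background measured in comparable nerve regions on the sections without primary antibody.

6. Average the bundles within each mouse, then report the mean and spread across mice. Your sample size is the number of animals.

7. Plot EGFP-positive and EGFP-negative animals with different symbols so that readers can see what went into the reference. Both groups have an undeleted gene.

Describe the result as staining in tamoxifen-treated floxed mice without Cre. Fluorescence units depend on the staining run and microscope settings, so save some sections to process alongside any samples you later compare with this reference.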